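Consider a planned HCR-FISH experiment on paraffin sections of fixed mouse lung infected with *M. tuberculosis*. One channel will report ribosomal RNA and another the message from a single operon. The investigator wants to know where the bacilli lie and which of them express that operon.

Pretreat the bacterial envelope before heat retrieval. The reason follows from how a bacillus enters the dataset.

Its signal is roughly its target copy number, multiplied by the fraction bound by probes, multiplied by the light per bound target. It is counted only when that product stands above background. Because rRNA is abundant, even modest binding can make some cells visible. A convincing image therefore says little about how many remain dark. Pretreatment reveals more bacilli, brightens them and makes single-operon mRNA detectable, although whether it admits probes or unmasks crosslinked RNA is unsettled.

Aiming at the capsule, mycolic acids and peptidoglycan gives a working sequence: amylase with pullulanase, SDS, proteinase K, achromopeptidase, brief HCl, trehalose dimycolate hydrolase with lysin B, and lysozyme. Include RNase inhibitor throughout, then retrieve in Tris-EDTA at 95°C for 15 minutes.

Since outcomes vary among laboratories, first challenge your existing digestion with 16S, known expressed mRNA and negative-control probes. If only rRNA labels well, move to the whole sequence and verify the improvement on a neighboring section.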